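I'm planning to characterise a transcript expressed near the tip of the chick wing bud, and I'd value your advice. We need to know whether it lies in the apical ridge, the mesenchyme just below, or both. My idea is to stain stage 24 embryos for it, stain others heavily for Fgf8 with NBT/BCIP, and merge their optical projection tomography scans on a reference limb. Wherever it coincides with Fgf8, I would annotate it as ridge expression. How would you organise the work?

As written, your plan could label a purely mesenchymal transcript as a ridge gene. Heavy NBT/BCIP staining for Fgf8 extends below the ridge once scans are warped, so coinciding with it does not establish that your transcript is epithelial. I would do the following.

1. Divide your stage 24 embryos between whole mounts and sections, and keep glutaraldehyde out of the whole-mount fixation to limit autofluorescence.
2. Reveal the DIG-labelled Fgf8 probe with an anti-DIG peroxidase antibody and Alexa Fluor 568 tyramide. Use the manufacturer's procedure with enough extra volume for whole embryos. Fgf8 maps closer to the ridge this way, although embryo stage could explain part of the benefit.
3. Scan and merge to find where along the rim your transcript approaches Fgf8. Even fluorescent maps cannot reliably assign it to one of two touching layers.
4. Hybridise sections there for both genes, including places where the map shows no ridge signal for your transcript. Maps can miss real ridge expression, as happens with Wnt5a.

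Write the annotation as ridge, mesenchyme or both according to what the sections show.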